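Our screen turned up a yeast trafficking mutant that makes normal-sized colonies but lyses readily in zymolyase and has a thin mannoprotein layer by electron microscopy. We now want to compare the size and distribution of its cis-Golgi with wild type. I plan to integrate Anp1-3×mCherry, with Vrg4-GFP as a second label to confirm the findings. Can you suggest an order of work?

Replace both labels first. Your wall phenotypes point to weakened mannosylation, and tagging Anp1 could weaken it beyond what these cells tolerate. Faulty recycling could also drain Anp1 from intact cisternae, distorting your measurements. Vrg4 feeds the same enzymes, so agreement would not be independent confirmation. Pick a Golgi protein outside that pathway, preferably one your mutant already tolerates tagged. Yol107w is taggable in ecm9Δ, but needs testing in yours. Confirm overlap with Anp1 in wild type, then compare whole-cell and punctate signal between strains before measuring shapes.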